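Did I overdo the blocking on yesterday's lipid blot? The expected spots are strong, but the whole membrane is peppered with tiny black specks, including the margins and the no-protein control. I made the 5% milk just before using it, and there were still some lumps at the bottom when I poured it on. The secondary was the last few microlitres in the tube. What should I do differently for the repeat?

Probably not. Overblocking tends to weaken the signal, whereas tiny black specks usually mean particles. Undissolved milk is the likeliest source, followed closely by aggregates from the bottom of the secondary tube. Both would speckle the margins and no-protein control, and your strong spots suggest the binding itself worked.

For the repeat, stay with 5% milk, but stir it for about 30 minutes at room temperature, then spin it for 10 minutes at around 3,000 g or pass it through filter paper. Use a fresh aliquot of secondary, spin it at full speed in a cold microfuge for 10 minutes, and pipette from the top. Rinse the tray well, and give the membrane three or four 10-minute washes after the secondary. Keep the protein concentration and incubation times as they were.

I'd simply fix both at once. If specks persist, take two blank membrane scraps through blocking, secondary and ECL, one with milk and one with filtered 3% fatty-acid-free BSA. Specks only with milk mean you should change blocker, though recheck your binding pattern because it can shift. Specks on both point to the secondary or buffers, so pass the diluted antibody and wash buffer through a 0.2 µm low-protein-binding filter, and replace the antibody if that fails.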